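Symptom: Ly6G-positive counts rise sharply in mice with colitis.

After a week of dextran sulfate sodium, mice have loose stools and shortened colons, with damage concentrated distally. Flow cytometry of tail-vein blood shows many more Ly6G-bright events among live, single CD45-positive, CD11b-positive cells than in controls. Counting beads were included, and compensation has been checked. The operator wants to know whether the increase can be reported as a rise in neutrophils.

Report the increase as circulating neutrophils, using the existing gate. Ly6G becomes misleading when a sample contains distal mouse colon, whose epithelial cells express it strongly even without disease. Such tissue calls for a separate neutrophil marker and exclusion of epithelium.

These samples are blood, so colonocytes are not contributing, and Ly6G remains an appropriate marker. No epithelial stain is needed. Divide gated events by bead events, multiply by the number of beads added, and divide by the original blood volume stained. Then compare neutrophils per microlitre between groups, with one value for each mouse.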